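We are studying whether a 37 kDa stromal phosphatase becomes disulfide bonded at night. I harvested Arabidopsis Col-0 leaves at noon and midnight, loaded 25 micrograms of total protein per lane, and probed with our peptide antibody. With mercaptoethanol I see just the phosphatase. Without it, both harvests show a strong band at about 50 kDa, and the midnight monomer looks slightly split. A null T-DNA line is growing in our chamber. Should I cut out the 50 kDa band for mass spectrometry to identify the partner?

Hold off on cutting. That slice will be full of Rubisco large subunit whatever else it contains, and Rubisco is also the first explanation to consider for your signal. Antibodies can give extra nonspecific staining on it when mercaptoethanol is omitted, mimicking a reducible complex. A 13 kDa gap that suits a thioredoxin is weak reassurance, because many targets would give such a fit.

Harvest Col-0 and the null line at both times. Trap the thiols by acid extraction followed by alkylation, then divide every sample and reduce one portion. After transfer, record a total-protein stain and merge it with the antibody image. Signal with the same position and silhouette as Rubisco should be treated as background pending controls.

Your key lane is the null line without mercaptoethanol. If the 50 kDa band is there, it is not a phosphatase complex. Should those plants fail, fall back on Rubisco-depleted extract, or on unreduced blots probed with preimmune serum, an unrelated antibody and secondary by itself. Also total the monomer signal in each lane. Gaining a strong band while losing no monomer hints at background, although detection efficiency can vary between species.

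Reports of this problem are sparse and involve few antibodies, and an authentic complex could hide beneath Rubisco. Return to mass spectrometry if the controls show that the band contains phosphatase. Until then, describe it as an unassigned signal that may come from Rubisco.

The split monomer is your better lead, since an internal disulfide generally speeds migration a little. Check that reduction turns it into one band. Infiltrating about 50 mM peroxide for an hour should then favor the lower form, as darkness seems to, while 5–10 mM DTT should favor the upper. A cysteine-substituted phosphatase should stay put. Finally, scan a long exposure of the entire membrane for other linked forms, and use the reduced lanes to compare noon and midnight protein levels.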